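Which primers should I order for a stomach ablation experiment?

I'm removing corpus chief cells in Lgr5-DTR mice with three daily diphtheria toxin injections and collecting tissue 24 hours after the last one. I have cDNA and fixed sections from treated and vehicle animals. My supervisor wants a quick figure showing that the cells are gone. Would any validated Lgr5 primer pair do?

Use your sections and stain for gastric intrinsic factor (GIF). On that schedule, Lgr5 mRNA may not fall at all despite almost total chief cell loss, apparently because gland and isthmus survivors upregulate it. That undermines both qPCR and in situ hybridization.

Count vertical glands in matched regions and plot 1 − (GIF+ cells per gland ÷ vehicle mean) for each mouse. Look for near-complete basal loss, confirmed by histology. Evidence is sparse and varies between labs, so compare Lgr5 with your own counts, but don't reject mice for unchanged Lgr5.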